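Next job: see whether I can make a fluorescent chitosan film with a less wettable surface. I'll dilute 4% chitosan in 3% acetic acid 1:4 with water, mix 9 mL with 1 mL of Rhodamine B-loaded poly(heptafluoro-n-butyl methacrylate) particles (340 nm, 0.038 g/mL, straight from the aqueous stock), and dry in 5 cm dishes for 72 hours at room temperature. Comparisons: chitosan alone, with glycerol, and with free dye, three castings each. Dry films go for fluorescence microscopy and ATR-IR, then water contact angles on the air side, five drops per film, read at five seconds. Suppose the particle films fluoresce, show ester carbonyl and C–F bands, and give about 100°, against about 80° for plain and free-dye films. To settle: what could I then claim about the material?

I'll begin with the composition. Taking the dilution as fivefold, each casting holds about 72 mg of chitosan and 38 mg of particles, so roughly a third of the solids is fluoropolymer. That is plenty to alter a surface, provided the particles don't sink away from the air side. I estimate settling at a few millimetres a day in water, and at least ten times slower in viscous chitosan. The liquid is about 5 mm deep and dries within three days, so the descending surface should overtake the particles unless they clump badly, which microscopy would show.

Next I wonder about using the stock unwashed, since it may carry surfactant and free dye. Surfactant dissolving into a test drop would lower its surface tension and generally reduce the angle, working against my result. An anionic surfactant could bind chitosan and make it somewhat more hydrophobic, but a minor residue is a less likely cause of a 20° rise than so much fluoropolymer. The free-dye film shows that rhodamine alone doesn't do it. Fluorescence alone, however, won't prove that all the dye remains inside the particles.

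Finally, chitosan cast from acetic acid swells in water, so the angle can drift. Reading every film at five seconds gives a fair comparison of initial wetting, and 20° is well beyond the usual scatter of a few degrees.

I could claim a fluorescent chitosan composite that contains the fluorinated particles and has a less wettable air-side surface, with an apparent water contact angle of about 100° against 80° at five seconds. The ester and C–F bands support incorporation. The increase probably reflects some combination of fluorinated chemistry and roughness, and the claim holds without separating them. Resistance to soaking and dye retention would be separate properties to measure.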